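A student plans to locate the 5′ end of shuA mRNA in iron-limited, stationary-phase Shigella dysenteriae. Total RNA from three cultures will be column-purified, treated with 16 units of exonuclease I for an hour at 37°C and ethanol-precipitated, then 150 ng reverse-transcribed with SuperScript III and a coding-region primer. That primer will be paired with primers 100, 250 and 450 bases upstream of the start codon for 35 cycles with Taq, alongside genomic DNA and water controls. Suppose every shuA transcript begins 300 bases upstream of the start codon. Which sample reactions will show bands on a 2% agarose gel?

On RNA alone, the prediction is simple. A transcript beginning 300 bases upstream contains the 100 and 250 primer sites but lacks the 450 site, so its cDNA supports only the two shorter products. That prediction requires cDNA to be the only template.

The column enriches RNA, but bacterial preparations routinely retain some chromosomal DNA. Exonuclease I is the only step aimed at removing it, and this enzyme digests single-stranded DNA from a free 3′ end. Genomic fragments are overwhelmingly double-stranded and will survive, even with 16 units for an hour. Ethanol precipitation then recovers them along with the RNA, and reverse transcription leaves them intact. Taq can amplify them with all three primer pairs.

The amount needed is very small. A chromosome of this size weighs roughly 5 femtograms, so contamination of just 0.1% in 150 ng represents roughly 30,000 copies. Even a small portion of that gives a clear band after 35 cycles. The genomic DNA control will show that the primers work, and the water control will be blank, but neither reveals DNA in the RNA samples.

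Bands are therefore expected with all three upstream primers, at 100, 250 and 450, in all three cultures. Each product will be about that length plus the coding-region segment. The 450 band may be weaker, but it will come from genomic DNA and falsely suggest that transcription begins at least 450 bases upstream. The student should replace exonuclease I with RNase-free DNase I and run a no-reverse-transcriptase control for every sample and primer pair. Once those are blank, only the 100 and 250 reactions should give bands, placing the 5′ end between 250 and 450 bases upstream.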